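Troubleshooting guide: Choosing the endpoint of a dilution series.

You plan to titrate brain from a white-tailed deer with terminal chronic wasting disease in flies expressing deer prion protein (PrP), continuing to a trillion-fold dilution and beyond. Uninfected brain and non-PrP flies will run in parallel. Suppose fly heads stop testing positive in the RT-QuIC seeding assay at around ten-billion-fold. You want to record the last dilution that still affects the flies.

Do not stop at the last positive well. In deer-PrP flies, brain diluted beyond roughly ten-billion-fold can cause harm without detectable seeding. Infected deer blood likewise hastens climbing decline and death with negative heads. Too few seeds is one possible explanation.

At every dilution, test climbing repeatedly and compare survival by log-rank test against equally diluted uninfected brain. Count harm only if non-PrP flies are spared, and keep such a result even when RT-QuIC is negative. Report the seeding endpoint and the climbing and survival endpoints separately.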